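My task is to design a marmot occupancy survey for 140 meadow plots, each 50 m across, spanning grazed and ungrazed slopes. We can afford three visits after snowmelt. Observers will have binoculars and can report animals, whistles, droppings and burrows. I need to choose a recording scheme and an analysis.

What strikes me is how many chances we'll have to be wrong about nothing. When negatives are plentiful, a slight tendency to overcall can supply a large share of the positives. I remember that genotype callers can report masses of variants at sites that never vary, probably because they disregard the quality of each base.

Vacant meadows could do that to me. Burrows outlast their owners, and whistles carry across boundaries. I suspect that accepting everything would inflate occupancy and blur any grazing effect, though I don't know the rates for marmots.

So I'll log signs individually and rate each observation as certain or uncertain. An animal plainly seen inside the plot is certain, while a glimpse or a whistle is not. Fresh mucus-bound scat confirms pikas, but I'd need to validate any such rule here. Each sign gets its own true and false detection probabilities, anchored by allowing no error in the certain records. Refitting with every false rate at zero should show how much the answer depends on trusting the rest.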